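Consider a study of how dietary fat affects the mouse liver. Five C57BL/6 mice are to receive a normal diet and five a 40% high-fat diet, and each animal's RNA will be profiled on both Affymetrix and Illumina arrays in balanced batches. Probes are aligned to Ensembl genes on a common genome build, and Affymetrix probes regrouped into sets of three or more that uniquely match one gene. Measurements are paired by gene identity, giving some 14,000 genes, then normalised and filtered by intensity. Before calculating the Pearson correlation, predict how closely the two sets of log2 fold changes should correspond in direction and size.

Both arrays estimate transcript abundance by hybridisation. Probe sequence strongly affects brightness, but that effect largely cancels when the same probe is compared between diets. Fold changes therefore transfer between platforms better than raw intensities do. Because the same ten RNA samples go on both arrays, chance differences between the mice are shared too.

Pairing by gene does leave the platforms probing different parts of some transcripts. For that to lower agreement appreciably, diet would have to shift splicing or 3′ end usage in a large share of the responding genes, so that one region rose while another did not. Most liver genes have a dominant transcript, and the response to fat mainly changes overall transcript levels, moving the regions together. A few genes will disagree for this reason, with little effect on a correlation across thousands. Remapping and intensity filtering also remove many of the ambiguous and near-background measurements.

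The two sets of log2 fold changes should agree well, with a Pearson correlation of roughly 0.7 to 0.8 after filtering, and nearer 0.9 among clearly responding genes. Strong responders, such as many lipid metabolism genes, should almost always move in the same direction and by similar amounts, although one platform may compress the changes somewhat. Most disagreements in sign will lie close to zero, where measurement noise exceeds the dietary effect.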